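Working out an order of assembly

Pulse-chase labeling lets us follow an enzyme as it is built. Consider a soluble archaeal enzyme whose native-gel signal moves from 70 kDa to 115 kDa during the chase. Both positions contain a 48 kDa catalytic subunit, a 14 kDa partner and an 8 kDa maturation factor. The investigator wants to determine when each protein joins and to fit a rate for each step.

A kinetic scheme inherits every error in its band labels. Mass arithmetic suggests an early trimer that later gains an unknown partner. Yet if the maturation factor is disordered, the upper band could be the trimer itself, migrating slowly. The lower could hold the other two subunits alongside unrelated factor oligomers. The factor would then join late.

Before fitting rates, list all free, self-associated and mixed species. Examine serial dilutions of each purified protein, looking for native ladders that collapse in SDS. Above all, electrophorese chilled, compositionally verified complexes beside the chase samples, and blot entire lanes for every subunit. Membrane enzymes additionally require matched detergent and lipid, or spiked standards, before any candidate is rejected.

Next, test the assignments by co-immunoprecipitation in deletion and complemented strains with measured expression. Build the scheme from species supported by both position and binding, and exclude factor-only signal from their intensities.

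Such anomalies are not reproduced in every laboratory. Establish whether they occur in your system before revising a pathway.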